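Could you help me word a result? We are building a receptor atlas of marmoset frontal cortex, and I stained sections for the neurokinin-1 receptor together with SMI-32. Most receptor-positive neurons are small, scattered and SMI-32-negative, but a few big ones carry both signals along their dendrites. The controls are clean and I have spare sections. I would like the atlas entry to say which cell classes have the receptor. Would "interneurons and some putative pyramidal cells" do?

Leave out even "putative pyramidal" for now. Limited macaque evidence suggests that SMI-32 also labels large multipolar cells, probably interneurons, and similar cells could explain your entire overlap. Check your marmosets in two ways. Follow each double-labeled dendrite through a confocal stack, requiring a pyramidal soma with a dominant apical dendrite aimed at the pia. Then pair the unchanged receptor stain with neurogranin on spare sections. Write "pyramidal" if both checks support it. Radiating dendrites without neurogranin overlap mean "multipolar neurons, probably interneurons." If the checks disagree, list the type as unresolved.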